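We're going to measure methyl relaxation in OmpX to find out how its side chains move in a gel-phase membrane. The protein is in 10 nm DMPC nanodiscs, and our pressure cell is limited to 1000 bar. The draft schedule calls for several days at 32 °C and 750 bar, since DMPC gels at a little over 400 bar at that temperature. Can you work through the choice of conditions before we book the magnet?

Relaxation rates report on the protein in whatever phase its own disc has reached, so the conditions must be derived from the transition of loaded discs.

Pressure favors tightly packed chains, and heat favors disordered ones. In empty 10 nm DMPC discs, the midpoint lies near ambient pressure at about 25 °C and rises by roughly 60 bar per degree. With T in °C, this gives

P_empty ≈ 60 × (T − 25) bar.

OmpX delays gelation by about 600 bar, much as an extra 10 °C would. Between 25 and 35 °C, therefore,

P_loaded ≈ 60 × (T − 25) + 600 bar.

At 32 °C, the two midpoints are about 420 and 1020 bar. Your proposed 750 bar falls between them, where empty discs are mostly gel but yours are mostly fluid. Even the full 1000 bar would only bring you to around the midpoint.

To leave about 400 bar of room above the midpoint, set P_loaded to 600 bar. Solving gives T = 25 °C, where loaded discs still begin fluid.

This arithmetic is approximate, so take the final pressure from the lipid signals. Chains lose proton intensity as they gel, producing a sigmoidal fall whose inflection marks the midpoint. First run loaded and empty discs at 28 °C, where both start fluid, recording a one-dimensional proton spectrum every 100 bar after a 15-minute hold. Plot acyl-chain intensity and compare the inflections. If the loaded signals stay strong without an inflection, you need a cooler run, whereas signals that start weak call for a warmer one.

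Then sweep the loaded discs in the same way at 25 °C to locate the midpoint at your working temperature. Book the relaxation measurements for 25 °C, as far beyond that measured midpoint as the cell's working limit allows.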